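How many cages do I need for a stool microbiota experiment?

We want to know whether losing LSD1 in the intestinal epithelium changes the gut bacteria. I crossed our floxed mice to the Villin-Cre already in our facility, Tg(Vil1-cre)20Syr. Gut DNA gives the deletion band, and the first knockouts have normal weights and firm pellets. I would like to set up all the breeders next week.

Sequencing these mice could wrongly suggest that LSD1 hardly affects the microbiota, however many cages you use. Expect that driver to leave roughly 10-40% of the epithelium LSD1-positive, which probably compensates. Switch to JAX 021504, with which complete deletion brings poor growth and diarrhea. Before expanding, stain duodenum, jejunum, ileum and colon from several knockouts for LSD1, because PCR cannot show completeness. Plan cages once positive crypts divided by crypts scored is near zero throughout. Compensation is inferred and labs report mixed results, so check staining, weight and stool in your own colony.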